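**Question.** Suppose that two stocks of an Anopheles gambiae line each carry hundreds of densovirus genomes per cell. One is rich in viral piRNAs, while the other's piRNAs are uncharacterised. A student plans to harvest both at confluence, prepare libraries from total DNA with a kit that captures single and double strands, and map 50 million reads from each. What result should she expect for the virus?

**Model answer.** Detecting infection from read counts calls for asking whether the reads depend on anything besides the virus being present. If a host response must create the measured molecules, cells that lack the response appear uninfected. This is why small RNA libraries can miss densovirus in one infected stock while revealing it in another.

That failure requires a processing step between virus and signal, and this plan has none. The libraries come from total DNA, and densovirus has a DNA genome, which is sampled whether or not the silencing pathways act on its transcripts.

At this copy number and depth, she should expect plentiful densoviral reads from both stocks, regardless of their piRNAs. She can proceed as planned, mapping to host and viral references and reporting coverage for each.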